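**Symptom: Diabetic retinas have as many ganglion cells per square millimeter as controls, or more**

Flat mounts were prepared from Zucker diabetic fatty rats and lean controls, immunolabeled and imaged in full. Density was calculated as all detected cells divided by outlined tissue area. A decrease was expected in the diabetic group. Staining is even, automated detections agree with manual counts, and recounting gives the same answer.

**Possible cause:** The diabetic mounts retain less periphery. The rat retinal edge is several times less dense than the center, so removing it raises the average without any counting error. Switching to total counts introduces the opposite bias.

**Check:** Compare mount areas between groups and look for ragged or trimmed margins. Small mounts with intact margins point toward smaller eyes or shrinkage.

**Fix:** Measure identical anatomy in every animal.

1. Map tissue and cells by distance from the optic disc and angle from superior.
2. Split each map into thin rings ordered by angle, delete the relief-cut gaps, and stack the rings as centered rows. Holes and folds stay missing.
3. Intersect the disc-aligned masks of both groups.
4. Recalculate cells per area inside the intersection, giving one value per rat.

If orientation was not marked, use the largest disc-centered radius preserved in all mounts.

**Interpretation:** An excess that fades after this restriction suggests unequal coverage. Evidence on the usual size of the bias is thin, so report both densities to show its influence in your material. The discarded periphery remains untested.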